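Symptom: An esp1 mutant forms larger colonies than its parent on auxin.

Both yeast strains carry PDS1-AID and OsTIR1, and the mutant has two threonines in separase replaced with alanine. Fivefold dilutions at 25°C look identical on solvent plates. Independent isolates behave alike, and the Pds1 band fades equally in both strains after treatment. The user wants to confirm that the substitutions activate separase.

Likely cause: The substitutions may weaken separase. Incomplete securin removal can leave separase harmfully active, so lowering its activity restores growth. Expectations based on pds1Δ, where separase activation is impaired, can therefore be backwards.

Action: Before labeling the allele, give the parent either a centromeric wild-type ESP1 plasmid or empty vector. Repeat the dilutions on solvent and on auxin, keeping the vector strain sick but scorable.

Interpretation: Auxin-dependent harm from the plasmid means that larger colonies indicate less active separase. Rescue by the plasmid rules out this reading. No difference leaves the direction unknown.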